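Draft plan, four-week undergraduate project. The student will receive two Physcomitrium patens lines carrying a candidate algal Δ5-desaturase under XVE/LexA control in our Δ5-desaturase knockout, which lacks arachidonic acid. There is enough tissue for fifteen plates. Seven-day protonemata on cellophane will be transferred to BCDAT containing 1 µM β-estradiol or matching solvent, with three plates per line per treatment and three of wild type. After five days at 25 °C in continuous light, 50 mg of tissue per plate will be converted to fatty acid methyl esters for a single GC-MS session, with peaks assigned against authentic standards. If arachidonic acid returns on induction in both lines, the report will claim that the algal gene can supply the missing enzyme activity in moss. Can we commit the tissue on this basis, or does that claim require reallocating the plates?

Your fifteen plates are all spoken for, so any extra control has to earn its place. The obvious candidate is the untransformed knockout on estradiol, which matters if arachidonic acid could appear on induction without the algal enzyme.

Starting with the tissue, stray wild type could supply arachidonic acid, but it would show up on the solvent plates too. An insertion that happened to activate a moss gene would hardly recur in both lines, assuming they are independent transformants. On transfer, the cellophane, medium and solvent are matched, leaving estradiol and activated XVE as the difference. Could those restore the native activity? The responsible gene is disrupted, and the knockout's lack of product argues against a working backup. You would need a silent second desaturase that responds to induction, which nothing here suggests. Nor is estradiol a plausible precursor of the fatty acid.

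Once made, the algal enzyme needs dihomo-γ-linolenic acid, which lies upstream of the block and should be available. Its product could enter membrane or storage lipids, but whole-tissue transesterification captures both. Some could become eicosapentaenoic acid or be oxidised, which would shrink the peak without creating a false one. Leaky expression might put some in the solvent controls, but a clear rise on induction would still be interpretable.

At the instrument, the concern is mistaking another C20 ester for arachidonate. The precursor differs in mass, and retention times and spectra against authentic standards should distinguish the ω3 isomer, while wild type shows that the preparation recovers the real compound. Three plates per condition are adequate for a return from essentially nothing, and you are claiming only that the gene supplies the activity, which does not require wild-type levels.

Commit the tissue as drafted. I am confident that induced return of arachidonic acid in both lines would support your claim without reallocating any plates.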